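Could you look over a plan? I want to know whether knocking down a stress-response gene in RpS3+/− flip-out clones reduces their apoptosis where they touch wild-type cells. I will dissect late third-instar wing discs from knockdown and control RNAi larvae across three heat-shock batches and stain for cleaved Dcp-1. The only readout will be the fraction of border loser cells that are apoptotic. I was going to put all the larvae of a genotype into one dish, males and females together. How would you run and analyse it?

Mixing the sexes causes trouble when the measurement is how much of the pouch Minute cells cover. Males have lower coverage, so groups with different sex ratios can show a false rescue or enhancement. Your sole readout, however, is border apoptosis in late third-instar RpS3+/− flip-out clones, and that shows no detectable sex difference. One dish per genotype is reasonable.

1. Include knockdown and control larvae in each of the three batches. Heat-shock them together and dissect them after the same interval, so that day-to-day differences affect both alike.
2. Fix and stain the two genotypes in parallel, using the cleaved Dcp-1 antibody at 1:2500 from a shared dilution.
3. Image the whole pouch in 1 µm Z-steps with constant settings. Dying cells often lie basally, and a single plane would miss some of them.
4. Code the files so that whoever scores them cannot tell the genotype.
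5. Outline the clones and mark the band of loser cells within 8 µm of the border, which is about two cell diameters.
6. Count all the loser cells in that band and those positive for Dcp-1, taking care not to count a cell again in the next slice. Divide the positive count by the total to get one value per disc.
7. Compare knockdown with control, with batch as a blocking factor. Treat the larva as the replicate, and average its two discs if you score both. Plot the individual values and give the difference with a confidence interval.

Word the conclusion in terms of border death. A reduction would not tell you that the clones occupy more tissue, because apoptosis can be inhibited with no gain in coverage.

Go ahead with males and females pooled, and judge the knockdown by its apoptotic fraction against the controls from the same batch.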